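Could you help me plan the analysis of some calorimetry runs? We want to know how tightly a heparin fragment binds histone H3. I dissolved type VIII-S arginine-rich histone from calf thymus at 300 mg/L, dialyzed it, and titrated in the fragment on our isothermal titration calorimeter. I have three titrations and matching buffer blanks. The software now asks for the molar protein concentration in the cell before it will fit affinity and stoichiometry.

The heat in those titrations comes from every histone that binds, and type VIII-S appears by tryptic LC-MS/MS to consist chiefly of H4 and H2 variants. H3 is a small part. Entering the whole mass as H3 would inflate its concentration and assign it binding by other proteins.

First, present the existing runs as heparin binding to mixed core histones. Give the lot number, the protein concentration in mg/L after dialysis, and the amount bound per milligram.

Second, analyze that lot by LC-MS/MS, pooling variants into families and counting each shared peptide once. The expected makeup comes from a single laboratory, so your measurement takes precedence. Confirm it against purified standards on a 15% SDS gel or quantitative immunoblot, since H3's short tryptic peptides are easily missed.

Third, titrate recombinant or individually purified H3 to obtain the affinity and stoichiometry you wanted. For that sample, µM equals mg/L divided by 15.3. Merely correcting the concentration in your old fits would fail, because the other histones' heat would remain in the signal.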